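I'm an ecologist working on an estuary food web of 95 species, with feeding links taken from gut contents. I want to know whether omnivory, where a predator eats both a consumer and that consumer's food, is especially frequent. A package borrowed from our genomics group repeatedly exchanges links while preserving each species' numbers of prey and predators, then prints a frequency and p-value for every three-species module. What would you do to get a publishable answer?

First find out what "frequency" means in that package. It often means a module's proportion of all connected trios. Rewiring alters the number of trios, so omnivory could be above expectation in proportion yet below it in number. Commit to one beforehand and calculate both.

Then put most of your effort into replication. Webs produced by successive exchanges resemble their predecessors, and one long run can give a convincing p-value that the next contradicts. How often this affects food webs is unknown, so check yours.

Generate four or more runs of 10,000 webs from separate seeds, exporting each web's module counts. Look for matching histograms, averages, spreads and conclusions. Estimate each run's effective size as 10,000/(1 + 2Σρ), summing the autocorrelations ρ over lags. Where runs conflict, lengthen the initial shuffling and the sampling interval. Lasting conflict leaves the question open.

Take p as (b + 1)/10,001, where b webs score at least as high as the estuary, and distrust values below one over the effective size. Apply Bonferroni across modules, and publish your settings with every run's result.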